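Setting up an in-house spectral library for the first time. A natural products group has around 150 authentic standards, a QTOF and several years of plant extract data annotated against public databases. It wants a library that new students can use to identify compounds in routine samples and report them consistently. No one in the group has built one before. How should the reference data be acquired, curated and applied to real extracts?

Start with twenty standards and test the whole workflow before scaling up. Inject them at about 1 µg/mL on your routine gradient, in mixtures of ten with isomers kept apart. Acquire both polarities at 10, 20 and 40 eV, diluting anything that saturates.

Inspect every spectrum, rejecting weak or contaminated ones. Record name, InChIKey, adduct, retention time, collision energy and source, and export a versioned MSP file, maintained by one person, for MS-DIAL or MZmine.

For extracts, start with tolerances of 5 ppm and 0.1 minutes and a similarity above 0.8, then check these using spiked extracts. Run a standard mix with every batch to track drift. Isomers can give similar spectra, so check diagnostic fragments too. For example, a supposed coumaroylserotonin giving m/z 131.05 instead of 147.04 in positive mode suggests a cinnamoyl isomer, with the extra oxygen on the amine half.

Students should report "identified" only when retention time and MS/MS both match your standard. Public database matches, including the old annotations, remain putative.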